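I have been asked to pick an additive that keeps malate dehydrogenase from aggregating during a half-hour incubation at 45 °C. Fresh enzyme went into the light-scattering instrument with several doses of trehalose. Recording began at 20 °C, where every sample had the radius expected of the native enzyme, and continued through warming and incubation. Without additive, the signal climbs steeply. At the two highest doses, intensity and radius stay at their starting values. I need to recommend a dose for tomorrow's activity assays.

Could the protein have aggregated before anyone was watching? That is the trouble with traces collected after freezing and thawing. The damage comes first, large particles dominate the signal, and an additive that merely stops their growth gives a flat line over a mostly insoluble sample. With such data I would have to centrifuge and measure how much protein remained in solution.

Here, though, recording began before the stress. I can see native-sized protein at the start, and the record has no gap in which aggregates could have formed unseen. Even a small mass of large particles would have lifted the signal above that baseline, and the additive-free sample shows that the instrument picks them up. These flat traces do mean that no appreciable aggregation occurred.

I will read the screen as usual. I will subtract the matching trehalose blanks, compare the rise at each dose, and recommend the lower of the two doses that stay at baseline. Tomorrow's assays will tell us whether the enzyme also still works.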